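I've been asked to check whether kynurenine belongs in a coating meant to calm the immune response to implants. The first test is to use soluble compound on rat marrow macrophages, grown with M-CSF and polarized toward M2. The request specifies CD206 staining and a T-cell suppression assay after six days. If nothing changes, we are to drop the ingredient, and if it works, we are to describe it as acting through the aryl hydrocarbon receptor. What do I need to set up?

I can't reject the ingredient on day 6. In mouse M2 macrophages grown with GM-CSF, kynurenine takes 9–10 days to raise CD206 and suppression, whereas quinolinate takes 6–7. The slow effect requires processing by kynurenine 3-monooxygenase (KMO) and kynureninase, and is probably mediated by quinolinate. With a different species and growth factor, I have to find out whether my cells do the same.

I'll plate vehicle, kynurenine and quinolinate groups, with the metabolites at 20 µM, for harvests on days 6 and 10. Both harvests get CD206 staining, a viability stain and the suppression assay. Sampling the medium for quinolinate will tell me whether conversion is slow enough to justify waiting longer.

The receptor claim needs its own test, so I'll duplicate every group with UPF648 to inhibit KMO and verify that quinolinate production drops. If healthy cells then respond to quinolinate but lose their response to kynurenine, our ingredient depends on their metabolism.

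I'm booking both harvests and keeping kynurenine on the shortlist until the later one is analyzed.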